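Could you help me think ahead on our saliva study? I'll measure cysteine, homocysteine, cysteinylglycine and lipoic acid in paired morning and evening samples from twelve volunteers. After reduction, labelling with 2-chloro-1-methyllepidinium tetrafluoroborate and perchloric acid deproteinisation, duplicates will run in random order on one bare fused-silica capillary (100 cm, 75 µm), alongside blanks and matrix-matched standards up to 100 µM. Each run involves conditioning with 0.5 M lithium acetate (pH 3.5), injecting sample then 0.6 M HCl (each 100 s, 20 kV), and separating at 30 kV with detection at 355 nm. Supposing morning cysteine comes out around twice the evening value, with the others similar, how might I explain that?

Before reaching for biology, I would consider whether labelled cysteine could carry over between runs. To double a reading, the residue would have to rival the sample's own signal, although a smaller fraction of a 100 µM standard could distort an occasional low sample. These small, soluble cations should stick little at pH 3.5, where the silica is mostly protonated, and you condition between runs. Random order also prevents carryover from favouring mornings, and a blank after the top standard would reveal it.

Electrokinetic injection is another candidate, because the amount loaded depends on sample conductivity, and saliva's salt content varies through the day. However, the added buffer and perchloric acid should dominate conductivity. A twofold loading difference would also move the other analytes, particularly the chemically similar aminothiols, so their stability argues against it, provided they are comfortably quantifiable.

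I would therefore read this as a real morning rise in total cysteine, meaning the reduced form plus whatever your reduction releases from disulfides and proteins. The likeliest explanation is overnight accumulation. Salivary flow and swallowing fall sharply during sleep, while bacterial and host enzymes keep breaking down proteins and peptides, releasing cysteine that daytime flow, drinking and brushing then clear. Simple concentration of the saliva is insufficient, since the other thiols should rise too. Meals or a daily rhythm in plasma cysteine could contribute, and two time points cannot establish a circadian mechanism. Comparing samples taken on waking and after rinsing and brushing, with flow rate recorded, would help test the oral explanation.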